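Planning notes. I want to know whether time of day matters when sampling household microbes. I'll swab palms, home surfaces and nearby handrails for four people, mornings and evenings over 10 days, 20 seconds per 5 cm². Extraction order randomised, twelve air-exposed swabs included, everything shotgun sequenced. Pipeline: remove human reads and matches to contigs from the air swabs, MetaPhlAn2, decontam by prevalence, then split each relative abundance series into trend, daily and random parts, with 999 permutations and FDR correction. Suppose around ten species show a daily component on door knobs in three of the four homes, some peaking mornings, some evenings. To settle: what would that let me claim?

Let's follow a bacterium from a palm onto a door knob. It lands in a smear of sweat and grease, dries within minutes, and has little water for growth. Over the next hours it sits idle or dies, until another hand or our swab removes it. Its DNA remains readable either way, and with prompt freezing or preservation, little changes in the tube. So we are mostly measuring who arrived and who was rubbed off. That would undermine a claim about microbial clocks, but our question is whether sampling time matters, and daily deposition is a perfectly good reason for it to matter.

At extraction, our cell's DNA meets reagent DNA. If morning knobs carry less material, could that background swell into a false morning peak? It would have to be abundant enough for MetaPhlAn2 to detect repeatedly, yet escape both the contig filter and decontam. Our twelve air swabs go through the same reagents with almost no competing DNA, so they are well placed to reveal exactly those species. Randomised extraction also keeps batches from tracking time of day. Leftover contaminants should peak together at the sparser time in each home, which we can check against DNA yields, but they are unlikely to explain around ten species with mixed peak times.

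Finally, our cell's share can fall simply because others arrive. Some opposite peaks may therefore be linked, although the profile we would sample still differs.

We could claim that, on door knobs in three of these four homes, the relative abundances of around ten species differed repeatably between morning and evening over ten days. Time of day can therefore matter, and should be standardised or recorded. Household routine is the likeliest cause. We would not have shown growth, intrinsic circadian rhythms, changes in absolute numbers, or exact peak times from two samples a day.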